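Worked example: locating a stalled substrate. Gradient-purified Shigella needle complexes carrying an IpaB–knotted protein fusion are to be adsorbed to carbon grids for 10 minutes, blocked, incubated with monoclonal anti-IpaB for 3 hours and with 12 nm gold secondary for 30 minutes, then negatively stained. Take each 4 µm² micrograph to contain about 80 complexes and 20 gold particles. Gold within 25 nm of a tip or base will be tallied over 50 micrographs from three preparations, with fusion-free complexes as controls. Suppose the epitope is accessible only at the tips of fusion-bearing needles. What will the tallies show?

Fifty micrographs contain about 4,000 complexes and 1,000 gold particles. The first question is how much of that gold could fall beside a complex by chance. A circle of radius 25 nm covers about 0.002 µm², so 80 tips occupy roughly 0.16 µm², or 4% of each field. Even if all the gold were scattered randomly, only about 40 particles would score at tips and about 40 at bases, somewhat more if the zone is drawn around the whole base outline. Chance could dominate only if specific labelling were limited to around 1% of tips. Labelling just 5% would add about 200 particles, and the fusion-free grids measure the background directly.

A second concern is that two antibodies and a 12 nm particle can hold the gold roughly 15 to 25 nm from its epitope. Some true label will therefore fall outside the scoring circle. However, the needle extends about 45 nm beyond a base that is itself about 30 nm tall, so little tip-bound gold should be assigned to the base of the same complex. The offset mainly lowers the tip count.

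The tallies should show a clear excess of gold at the tips of fusion-bearing complexes, with their bases near background and fusion-free complexes low at both ends. Background should be a few tens of particles per category at most, while the exact tip count depends on occupancy and labelling efficiency. Most tips will be unlabelled, since there is only one gold particle per four complexes. This pattern places the accessible IpaB epitope at the needle tip.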